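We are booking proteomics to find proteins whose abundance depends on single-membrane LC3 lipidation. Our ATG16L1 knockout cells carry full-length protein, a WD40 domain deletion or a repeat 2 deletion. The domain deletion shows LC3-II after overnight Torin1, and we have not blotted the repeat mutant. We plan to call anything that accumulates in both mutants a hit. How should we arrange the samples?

Change the lines before booking, because your shared hits could be ordinary autophagy substrates. Deleting repeat 2 disrupts the propeller and is expected to leave canonical lipidation near zero. FIP200 binding can vanish even though its site is retained. Complete domain removal is gentler, but it can postpone induction by hours and depress basal degradation. Your overnight blot excludes neither problem.

Make K490A versus full-length your main comparison, since that substitution impairs single-membrane lipidation while sparing the Torin1 response. Include the knockout and domain deletion as controls, and match stable expression across the rescues.

Qualify each line at 0, 1, 3, 6, 12 and 24 hours of Torin1, taking the difference in loading-corrected LC3-II with and without bafilomycin. Then label untreated cultures with azidohomoalanine for 18 hours, chase for two, and measure retention 12 hours later. Extra retention relative to full-length cells warns that general turnover will contaminate your list.

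Reports on the domain's importance vary between laboratories, so let these checks determine which samples you submit.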